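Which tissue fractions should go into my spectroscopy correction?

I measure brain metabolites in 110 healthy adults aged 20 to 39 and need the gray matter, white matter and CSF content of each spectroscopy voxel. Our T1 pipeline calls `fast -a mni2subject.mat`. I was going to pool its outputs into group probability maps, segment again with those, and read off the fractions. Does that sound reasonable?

Your call has `-a` without `-A`, which means FAST initializes from MNI priors. That alone can shift the gray-white split, and pooling preserves part of the shift.

Drop the flag and generate prior-free partial volume maps. Warp them to separate templates for your twenties and thirties groups, and average by tissue. Then resegment with the matching averages (`-A`), their transform to each scan (`-a`) and `-P`, so they act beyond initialization. Take your fractions from that run. The benefit within a small spectroscopy voxel is unestablished, so compare against manual labels there in held-out scans.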